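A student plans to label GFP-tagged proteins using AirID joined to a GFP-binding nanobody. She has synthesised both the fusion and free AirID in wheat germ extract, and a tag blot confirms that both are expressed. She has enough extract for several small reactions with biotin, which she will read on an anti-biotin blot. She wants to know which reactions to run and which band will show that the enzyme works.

A proximity labelling band requires two events. The enzyme must make biotinyl-5′-AMP from biotin and ATP, and an accessible lysine must receive the biotin. Roughly, signal is proportional to activity multiplied by acceptor availability.

It follows that a blank implies inactivity only when a usable acceptor is present. BioID and TurboID serve as their own acceptors. Free AirID gives no detectable self-labelling band despite being active. It may lack accessible lysines, although the cause is unresolved and trace labelling is not excluded. A bait brings additional lysines, so a fusion can become labelled.

The student must therefore supply an acceptor and read its band. She should first incubate AirID, biotin and ATP with a differently sized AviTag protein. Signal above a no-enzyme control establishes catalysis.

Because wild-type BirA also labels AviTag, proximity needs its own test. She should mix the nanobody fusion with GFP for one hour at 26 °C, then add 500 nM biotin for three hours. Success means a GFP band, with free-AirID, non-binder and no-template controls near background at their targets' positions.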